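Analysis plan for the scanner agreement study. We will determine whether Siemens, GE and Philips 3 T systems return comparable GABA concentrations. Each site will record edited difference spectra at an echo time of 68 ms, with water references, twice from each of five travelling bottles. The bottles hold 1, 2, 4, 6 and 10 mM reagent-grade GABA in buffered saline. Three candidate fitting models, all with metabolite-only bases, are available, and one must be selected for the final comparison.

We will select the model by ordinary goodness of fit and confirm it against the prepared concentrations.

Residual size can mislead when such spectra come from brain. There, co-edited macromolecules lie under the GABA peak and another feature sits at 3.2 ppm, so an incomplete model may look excellent because its GABA component has expanded over both. Our bottles contain only GABA, salts and water. With those tissue signals absent, a closer fit should be a better description of GABA. We will therefore add no macromolecule term and will report GABA rather than GABA+.

1. We will record bottle temperature at every session, since it affects chemical shifts and relaxation.
2. We will apply the same coil combination, frequency and phase alignment, and subtraction to all data. Acquisitions with evident subtraction errors will be repeated.
3. We will fit every spectrum with each model, using a basis matched to that scanner's sequence. The fitting range and flat baseline will be the same throughout, so that residuals are comparable.
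4. We will calculate fit error as the standard deviation of the residual between 2.8 and 3.2 ppm divided by the fitted GABA peak height. The model with the lowest median error will be selected. Structured residuals will be treated as faults in lineshape, phasing or the basis.
5. We will convert amplitudes to concentrations using the water reference and relaxation values appropriate to the solutions.
6. We will regress measured on prepared concentration for each scanner, expecting a slope near one and an intercept near zero. Departures will prompt a check of scaling and editing efficiency.
7. We will report repeatability from the duplicate scans and, for each pair of scanners, the percentage difference at each concentration.

The conclusions will apply to instrument performance in solution. Any later work in volunteers will need its own model selection.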